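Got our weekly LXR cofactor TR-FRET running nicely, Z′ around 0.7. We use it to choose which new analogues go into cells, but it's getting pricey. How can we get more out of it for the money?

I'd start by cutting the well volume and running fewer wells per compound. A Z′ of 0.7 gives you some room, and the protein and labelled reagents are usually the main expense.

1. Try 10 µL in low-volume 384-well plates if you currently use 20 µL or more. Keep concentrations unchanged, spin and seal the plates, and reoptimise the read height.
2. Triage analogues in duplicate at two concentrations, such as 0.1 and 1 µM, adjusted to your series. Reserve full curves for contenders. If nearly everything is active, go straight to eight-point curves in singlicate.
3. Titrate the receptor, antibody and peptide downwards, then check reference potencies, which can shift.
4. Run fortnightly if chemistry can wait, so that more compounds share the controls and dead volume.
5. If you use kits, price the components in bulk, and freeze the receptor in single-use aliquots.

Validate the cheaper format once with about ten known analogues, keeping it if Z′ stays above 0.5 and their ranking holds.

If you run several receptor and peptide pairs and want ABCA1 inducers, try triaging on LXRβ with the coactivator SRC1 alone, since corepressor release can also pick up suppressors. Take efficacy from cells, and retest non-recruiters against an agonist if you also want antagonists.

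Also plot your existing results against cell activity, especially before dropping a pair. If the assay predicts poorly, or almost everything advances anyway, going straight to a cell reporter may save more. Keep inspecting the raw donor and acceptor channels too, since they flag fluorescent or quenching compounds for free.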